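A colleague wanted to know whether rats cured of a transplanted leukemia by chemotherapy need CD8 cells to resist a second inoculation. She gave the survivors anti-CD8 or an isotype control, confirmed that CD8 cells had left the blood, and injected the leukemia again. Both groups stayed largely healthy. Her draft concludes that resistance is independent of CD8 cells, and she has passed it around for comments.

Stain the leukemia with the depleting clone before keeping that conclusion, using both the inoculum and cells recovered from untreated rats. Whatever its lineage, a tumor may carry the target, as is reported for CD4 on the mouse myeloma MOPC315. The antibody could then suppress the leukemia while removing immunity, leaving the rats looking protected. Neither the isotype group nor the blood counts exclude this. If the cells stain, omit the antibody and challenge naive rats given survivors' negatively selected T cells, with or without the CD8 fraction. For now, write "undetermined."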